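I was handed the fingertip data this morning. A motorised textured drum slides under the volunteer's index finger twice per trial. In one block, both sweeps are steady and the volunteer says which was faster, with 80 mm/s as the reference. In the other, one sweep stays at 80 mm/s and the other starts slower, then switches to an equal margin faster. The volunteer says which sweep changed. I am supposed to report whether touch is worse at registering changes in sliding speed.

Could I pass the second block without ever feeling the switch? Yes, I could choose whichever sweep finished faster. If the drum goes from 80 − d to 80 + d, my cue is d, although the motor changes by 2d. Quoting the motor's change would make ordinary sensitivity look twice as poor, and dividing by the initial speed would add to that. Even comparing the changes within both sweeps would leave a full step about 1.4 times the ordinary threshold, assuming equal, independent Gaussian noise on each estimate.

So I'll fit each person's accuracy against (final speed − 80)/80 for switching sweeps and (test speed − 80)/80 for steady ones. I'll take both thresholds at 75% correct and put a confidence interval on the switching-to-steady ratio. Comparing endings predicts 1, and comparing changes predicts 0.71. I'll suspect a real cost if it is reliably above 1. The whole step can go in a labelled second table.

A match wouldn't tell me what people actually felt. For that, I'd vary base speed between sweeps until comparing their beginnings or endings stopped helping.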